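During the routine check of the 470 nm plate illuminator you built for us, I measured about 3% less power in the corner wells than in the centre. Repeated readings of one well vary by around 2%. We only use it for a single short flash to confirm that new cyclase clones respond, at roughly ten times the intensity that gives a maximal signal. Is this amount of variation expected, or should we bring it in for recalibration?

Yes, that's expected, and it doesn't need recalibrating. Corner wells usually get slightly less light because they have fewer neighbouring LEDs, and 3% is barely more than the scatter in your repeat readings.

It won't affect your clone checks either. At ten times the saturating intensity, the corners still receive about 9.7 times what they need, so you can use every well.

Just log today's readings and carry on, using the same meter position and settings next time. It would be worth bringing in if a well starts to flicker or its output falls by more than about 10 to 20% from earlier checks.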